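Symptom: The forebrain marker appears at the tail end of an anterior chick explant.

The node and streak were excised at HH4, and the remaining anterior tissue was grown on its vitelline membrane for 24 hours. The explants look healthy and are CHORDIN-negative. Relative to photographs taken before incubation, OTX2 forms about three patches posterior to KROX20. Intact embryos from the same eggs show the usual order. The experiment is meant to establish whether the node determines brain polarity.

Likely cause: The neural halves have collided and protruded backwards into the open excision slot. This mechanical inversion does not demonstrate a polarity signal from the node.

Remedy: Prepare fresh explants, clear away saline and yolk, and press the cut edges into contact with an eyelash knife. Surround each explant completely with close-set membrane burns near its edge, using a soldering iron at about 250°C. Verify contact before incubation.

Check: Look for a healed seam and OTX2 ahead of KROX20. Rescue rates are unmeasured, so confirm by time-lapse and adjust the barrier distance in pilots.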